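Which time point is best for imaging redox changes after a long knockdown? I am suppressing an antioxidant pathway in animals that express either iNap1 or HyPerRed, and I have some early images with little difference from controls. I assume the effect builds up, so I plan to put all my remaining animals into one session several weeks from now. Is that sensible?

Spread them over several ages, starting about five days after induction. Chronic redox disruption can darken the sensors themselves, more than ageing darkens them in controls. A single late session might yield nothing measurable, or falsely suggest that stressed tissue contains less peroxide. This has not been widely documented, so find your own usable window.

At each age, check every genotype against sensorless tissue, then test responsiveness. Starting doses from permeabilized fly larval tissue are 100 µM cumene hydroperoxide followed by 40 µM NADPH for iNap1, and 600 µM peroxide followed by 10 mM pyruvate for HyPerRed. An age is usable only if all groups are visible and respond. Record dark specimens as unmeasurable and give their numbers by genotype.

Your two sensors offer a handy warning. Stress should lower iNap1 at 405 nm excitation and raise HyPerRed, so suspect failure if both dim.

Also save animals for late 4-hydroxynonenal staining, normalized in brain to N-cadherin. You will then have a measure of oxidative damage whatever happens to the sensors.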